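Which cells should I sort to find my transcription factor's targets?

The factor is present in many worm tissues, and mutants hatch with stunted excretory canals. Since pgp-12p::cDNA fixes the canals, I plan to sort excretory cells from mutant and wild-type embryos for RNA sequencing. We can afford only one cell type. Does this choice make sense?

Confirm the site of action before paying for sequencing. Image your driver throughout embryogenesis and repeat the rescue with a cleaner, verified promoter, such as T28H11.8. Like glt-3, pgp-12 also drives embryonic expression elsewhere, so the relevant targets could lie in cells you discard. That risk is unquantified.

If the cleaner driver rescues, sort excretory cells. Failure may just reflect its late onset. Cell-specific ZF1 depletion offers another test, but endogenous ZIF-1 removes tagged proteins from early somatic cells. Include a tag-only, no-driver control, and use zif-1(gk117) if the factor is required early.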